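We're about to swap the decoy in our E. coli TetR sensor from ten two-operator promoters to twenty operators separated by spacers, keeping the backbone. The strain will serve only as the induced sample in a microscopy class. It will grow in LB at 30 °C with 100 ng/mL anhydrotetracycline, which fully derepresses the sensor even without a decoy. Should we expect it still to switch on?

You are keeping the number of sites while changing their setting, and that can alter how much protein they trap, perhaps because transcription initiation interferes with binding. With TetR, bare operators make the stronger decoy, so uninduced cells should become leakier and the response should move to lower doses.

To affect your class, though, that change would have to matter at the dose you use. Your dose already releases the reporter with no help from a decoy, and taking away more repressor cannot restore repression. You aren't measuring the baseline, midpoint or fold induction, where the difference would show. Expect the cells to switch on, so make the swap and induce with 100 ng/mL as planned.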